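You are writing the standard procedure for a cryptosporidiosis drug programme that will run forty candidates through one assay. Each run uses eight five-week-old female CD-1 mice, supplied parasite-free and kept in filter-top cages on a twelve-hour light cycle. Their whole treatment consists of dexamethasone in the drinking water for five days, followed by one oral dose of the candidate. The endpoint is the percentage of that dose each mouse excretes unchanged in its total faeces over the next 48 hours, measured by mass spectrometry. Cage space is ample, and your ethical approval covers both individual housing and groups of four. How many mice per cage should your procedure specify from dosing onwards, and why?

We would normally keep young female mice together, so separation needs a reason. Cross-infection does not supply one, because despite the programme's purpose these animals never receive parasites. Dexamethasone makes them vulnerable to opportunists, but filter tops address that at either density. Shared bottles obscure individual steroid intake, though that exposure is over by the time we dose.

The endpoint is more demanding. We need everything each mouse passes over 48 hours, and four mice on one floor give us pellets we cannot assign. Pooling would turn eight measurements into two cage averages, while briefly separating animals for sampling would miss most of the output. Cage mates also eat one another's faeces, so drug excreted by one becomes a second dose for another.

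If we compare a mouse housed alone with one in a group, though, both can still eat their own pellets. Unchanged drug then gets another chance to be absorbed or metabolised, or remains in the gut when collection ends. All eight animals could agree nicely and still read low, particularly for candidates excreted largely intact. Both arrangements also lose pellets in bedding and let urine contaminate them. A raised grid with urine separation deals with most of these collection problems, although it cannot stop a mouse taking pellets directly from the anus. Preventing that would require restrictive devices, which could themselves disturb transit and are hard to justify across forty candidates.

Isolation and a grid floor can chill or stress a small mouse, altering feeding and gut movement. However, the period is short, individual housing is approved, and every candidate faces the same conditions, so that cost does not outweigh obtaining the stated measurement.

We should specify one mouse per cage from dosing through 48 hours, because each animal's total faeces must be attributable to it. Use a grid-floored collection cage that separates urine from faeces, and keep the animals comfortably warm. We can be very confident about the number, although eating their own pellets remains a risk for underestimating excretion.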